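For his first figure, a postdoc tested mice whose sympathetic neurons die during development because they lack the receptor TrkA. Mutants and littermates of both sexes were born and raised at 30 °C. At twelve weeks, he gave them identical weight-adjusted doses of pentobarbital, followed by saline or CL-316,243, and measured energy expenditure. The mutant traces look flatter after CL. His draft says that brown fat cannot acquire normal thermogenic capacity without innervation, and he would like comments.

The claim needs measurements in awake mice. These mutants have lost sympathetic input to the heart and vessels as well as to fat. CL stimulates adipocytes directly, but their oxygen must still arrive through a cardiopulmonary system that pentobarbital has depressed. Controls probably compensate in a way the mutants cannot, so a large apparent deficit is possible with entirely normal tissue. Matching doses does not match their effects, and the saline groups never face the extra oxygen demand.

I recommend the following replacement experiment.

1. Place each weighed, unanesthetized mouse in its own metabolic cage at 33 °C, and record while it acclimates for about 90 minutes.
2. Give every mouse saline first to reveal its handling response. Use pilot traces to set one recovery interval for both genotypes.
3. Administer CL subcutaneously at 1 mg/kg and continue for about three hours.
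4. Define induced energy expenditure (EE) as the sustained mean minus the settled baseline. Start with a 40–180 minute window and verify that both injection spikes fall outside it.
5. Use `induced EE ~ genotype * sex + body mass` to compare genotypes within males and within females. Examine whether movement could account for any difference.
6. Prepare collagenase suspensions of fresh brown fat. Record steady respiration before additions and after each of CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Run both genotypes together, then reverse the chambers.
7. Report basal and basal-normalized respiration. Add depot mass, UCP1, and respiratory chain proteins, since ratios alone cannot establish whole-depot capacity.

Keep the warm rearing, because at 22 °C the controls would recruit their fat and create a real tissue difference.

Much of the gap may close without anesthesia, though some could persist. Support for this expectation is narrow, and the oxygen delivery account remains an inference, so his own tissue measurements should decide the wording. If they are normal, the draft should point to a cause outside brown fat.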